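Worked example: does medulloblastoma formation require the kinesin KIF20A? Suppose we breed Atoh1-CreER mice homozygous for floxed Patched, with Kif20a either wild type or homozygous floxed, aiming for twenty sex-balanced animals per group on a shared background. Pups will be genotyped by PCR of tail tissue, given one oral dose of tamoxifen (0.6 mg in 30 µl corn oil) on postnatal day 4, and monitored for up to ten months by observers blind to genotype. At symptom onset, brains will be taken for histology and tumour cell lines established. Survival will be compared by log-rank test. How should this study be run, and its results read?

A single tamoxifen dose activates Cre briefly in a fraction of granule cell precursors, and each floxed allele recombines as a separate event. Some cells will therefore lose both Patched copies while keeping at least one Kif20a copy. Tail PCR identifies the inherited genotype and cannot reveal this.

Would those cells be too few to matter? The cerebellum at this age contains roughly millions of precursors, so even a small escaping fraction supplies many candidates. If KIF20A is needed for division, fully deleted cells will drop out while the escapers expand, and ten months allows ample time for them to form tumours. Selection thus enriches precisely the cells that hide the requirement.

The study must therefore establish the genotype of each tumour. Quantify intact and recombined Kif20a alleles in tumour tissue, and stain sections for KIF20A in dividing tumour cells, since normal stromal cells contribute intact alleles. Test the cell lines at early passage too, remembering that culture adds further selection.

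Longer survival in the floxed group would support a role for KIF20A, but may understate it, and equal survival alone would not show that it is dispensable. If the tumours that arise consistently retain KIF20A, that supports a requirement. Only tumours confirmed to lack it show that medulloblastoma can form without it.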